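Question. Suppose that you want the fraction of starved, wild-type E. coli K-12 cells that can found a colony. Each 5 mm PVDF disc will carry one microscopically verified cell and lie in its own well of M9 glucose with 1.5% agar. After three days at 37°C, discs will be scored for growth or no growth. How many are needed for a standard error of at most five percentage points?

Model answer. A filter separates these cells from the gel that would normally hold them still, and a restraint can fail where it makes no contact. Motile E. coli do move on such filters, producing irregular colonies, which is why shape assays need a ΔfliC parent.

Here, however, each isolated founder supplies only a yes or a no. Its descendants can wander without merging with another colony or changing the score, so keep the wild type and use the ordinary binomial calculation. The variance, p(1 − p)/n, is greatest at p = 0.5, giving n = 0.25/0.05², or 100 discs.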